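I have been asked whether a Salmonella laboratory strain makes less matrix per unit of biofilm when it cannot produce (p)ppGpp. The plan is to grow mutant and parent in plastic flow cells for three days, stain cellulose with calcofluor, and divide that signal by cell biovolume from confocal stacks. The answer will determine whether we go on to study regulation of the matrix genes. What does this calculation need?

The denominator needs the most thought. After three days and a flush, mutants of this kind in certain Salmonella strains leave only residual aggregates where the parent has structured biofilm. The cells are often filamentous or stain as dead. If I count loose cells with little matrix as biofilm, I will lower the quotient without learning anything about attached cells. If I wash away a fragile biofilm, I might select its most matrix-rich pieces. I do not know that either will happen, so I need measurements on both sides of the flush.

First I will make sure that the mutant grows planktonically in our medium and that complementation restores its biofilm.

On day three I will bring in calcofluor, along with SYTO 9 and propidium iodide at 1:5, without increasing the flow. Dead-staining cells stay in the biovolume, because being dead does not make a cell detached. I will let the free dye clear at the same gentle rate.

Next I will mark fields in both strains and take a short time-lapse and a z-stack of each. Cells that drift get recorded as unattached.

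Then every channel gets one identical flush, much faster than the growth flow but not enough to damage the parent's structures. I will log the measured ml/h and the duration, and reimage the marked fields with the same settings. Clumps that were stationary and are now missing get recorded as easily dislodged. I cannot say whether they had been weakly attached or had simply settled.

For each stage I will calculate the mutant-to-parent biovolume ratio and each strain's matrix signal per biovolume. If both comparisons barely shift, subsequent runs can go unflushed. If either changes, I will show the before and after values together, labelling the mutant's as measurements of residual aggregates.

I will recommend the gene regulation work on this evidence only if the mutant shows less matrix per biovolume at both stages.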